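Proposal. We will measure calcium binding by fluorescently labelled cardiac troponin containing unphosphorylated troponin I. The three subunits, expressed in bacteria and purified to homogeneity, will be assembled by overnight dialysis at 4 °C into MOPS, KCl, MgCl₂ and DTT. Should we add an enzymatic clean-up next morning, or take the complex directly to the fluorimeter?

Review. An overnight hold matters whenever ingredients that can react are left together. The bonding proteins SpyCatcher and SpyTag, for example, apparently keep joining in stored gel samples. Troponin I exchanged overnight into fresh skinned muscle with ATP can likewise end up substantially phosphorylated, probably by the tissue's kinases, and then needs lambda phosphatase just before measurement.

Phosphorylation, however, requires both a kinase and a phosphate donor. Your dialysis bag holds pure subunits, with no tissue and no ATP, so they will come out as unphosphorylated as they went in. Take the second option and titrate the complex directly.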